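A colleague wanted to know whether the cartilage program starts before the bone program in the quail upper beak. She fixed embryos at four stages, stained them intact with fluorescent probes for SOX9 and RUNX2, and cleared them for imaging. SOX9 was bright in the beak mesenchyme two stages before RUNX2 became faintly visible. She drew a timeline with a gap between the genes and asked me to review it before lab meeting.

Presented now, this timeline could turn a difference in detectability into a developmental sequence. Fixed whole mounts can miss faint early transcripts in dense facial mesenchyme, making the weaker gene look late. More probe would not make the blank beaks trustworthy, and neither would RUNX2 signal in the wing.

I recommend dating both genes by hybridization chain reaction (HCR) on fresh-frozen sections. She should freeze staged, unfixed heads in OCT, cut serial 12–20 µm sections through the beak, and only then fix them, using cold 4% paraformaldehyde for about 15 minutes. RUNX2 belongs in a channel with little autofluorescence. A positive call requires signal above adjacent no-probe sections in several embryos, imaged at constant confocal settings.

The series must include the stages that looked blank and continue younger until the sections are negative. If both genes emerge together, their order is unresolved.

Support for this advice is qualitative and comes from one gene in mouse jaw, so her gap may survive. Comparing the preparations at matched quail stages will tell her.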